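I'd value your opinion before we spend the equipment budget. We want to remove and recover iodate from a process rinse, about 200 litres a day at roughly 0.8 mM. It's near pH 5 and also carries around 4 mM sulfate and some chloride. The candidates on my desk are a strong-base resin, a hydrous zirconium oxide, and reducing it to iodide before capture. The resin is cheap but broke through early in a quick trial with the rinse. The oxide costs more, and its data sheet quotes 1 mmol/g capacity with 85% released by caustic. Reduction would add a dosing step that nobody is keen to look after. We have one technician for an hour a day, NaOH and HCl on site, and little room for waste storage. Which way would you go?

I'd go with the zirconium oxide, but buy only a trial quantity until it has survived a few cycles on your rinse. It binds iodate more selectively than the resin, which probably failed through sulfate competition, and it suits your pH and the chemicals you already have.

Your load is 160 mmol, or 28 g, of iodate a day. The data sheet implies about 190 g of oxide per day's flow, but sulfate competes here too, and breakthrough comes well before saturation. I'd budget provisionally on 0.1 to 0.4 mmol/g, so a 3 kg bed would last roughly two to seven days.

Recovery, though, should beat the quoted 85%, which probably comes from loading with concentrated pure iodate. That leaves some iodate that resists caustic, whereas a more dilute feed with sulfate, like yours, usually strips almost completely, possibly because sulfate blocks the sites that hold it most stubbornly. So don't deduct the missing 15%, or 0.15 mmol/g, from your working capacity.

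Before committing, I'd run this trial:

- Pass real rinse through a 10 mL bed of fresh oxide with 15 to 20 minutes of contact time, and measure the volume treated before the outlet reaches your limit.
- Strip slowly with about five bed volumes of 0.5 to 1 M NaOH, comparing the iodate recovered with the amount bound.
- Rinse, then recondition with HCl at about pH 2 to 3 until the outlet holds near pH 5. Skipping this will spoil the next run.
- Repeat for five cycles and size on the last. Lower recovery on the first cycle is fine if capacity levels off, but not if it keeps falling.

For the plant, use a prefilter and two beds in series, sampling between them and regenerating the first when it breaks through. With a pump on a timer, that should fit your technician's hour. Expect around 15 litres of caustic eluate per regeneration, plus washes. It will contain sulfate, so confirm now that someone can use or accept it. Reusing the weak final portion to start the next strip will save storage.

If the oxide disappoints, reduction followed by resin is the fallback, since iodide binds strongly, although it is also hard to strip and you would no longer recover iodate. Resin alone only makes sense if you can accommodate frequent regeneration and much more brine.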